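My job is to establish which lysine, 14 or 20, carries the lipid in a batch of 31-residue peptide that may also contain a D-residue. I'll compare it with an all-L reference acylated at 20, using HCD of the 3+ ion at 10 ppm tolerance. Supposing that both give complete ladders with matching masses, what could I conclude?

An apparent match obtained from one precursor makes me ask whether that precursor could have shown a difference. When a D-residue is being located, the evidence is a change in fragment intensity, and 3+ can miss a site that 4+ reveals in doubly charged y ions. The reason is unknown, and it may well happen with this batch.

But I am asking where a lipid sits. Fragments from cleavage between the two lysines either include its mass or lack it, and inverting a residue changes no mass. Hidden stereochemistry cannot alter that answer.

I'll run 3+ as planned. If y12 through y17 carry the lipid and y11 doesn't, I'll report acylation at lysine 20.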